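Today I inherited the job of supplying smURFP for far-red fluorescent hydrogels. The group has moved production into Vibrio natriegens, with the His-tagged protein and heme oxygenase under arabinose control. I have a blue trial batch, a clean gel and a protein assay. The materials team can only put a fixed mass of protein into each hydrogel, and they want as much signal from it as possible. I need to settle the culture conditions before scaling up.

The natural first move is to raise the arabinose and keep whichever flask yields most protein. That could fill our hydrogels with dark chains, since fast synthesis probably outpaces biliverdin production. In E. coli, strong induction can leave roughly four fifths of smURFP empty, whereas tenfold weaker induction fills most of it. I cannot assume those proportions in this host.

I will therefore compare our current dose with a tenth of it. Each purified batch gets denaturing intact-protein LC-MS, summed across both the unmodified chain and its +583 Da partner. If they ionize alike, the partner's share of their combined deconvoluted intensity is the loaded fraction. I should not stop at one half, because a dimer can take two pigments.

If the gentler culture loads well, I will shake its protein at 40 µM with 400 µM biliverdin in PBS plus 10% fetal bovine serum for 24 hours at 37 °C. After another nickel column, a fresh spectrum will tell me whether the empty chains have nearly gone.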